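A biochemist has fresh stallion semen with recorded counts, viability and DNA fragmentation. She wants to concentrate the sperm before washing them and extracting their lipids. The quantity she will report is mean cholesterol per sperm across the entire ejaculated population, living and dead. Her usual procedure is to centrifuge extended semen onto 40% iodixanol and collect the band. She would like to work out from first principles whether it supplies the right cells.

Sperm stop sinking at a medium denser than themselves, and nearly all stallion sperm, damaged or intact, are lighter than 40% iodixanol (1.215 g/ml). The band therefore approximates the whole population. That is a fault when only intact cells are wanted, which calls for loading at 30% (1.163 g/ml) between 40% and 20% and taking the 20%/30% interface. Her average, however, includes dead cells by definition, so selection could bias it. She should use the plain cushion, collect the entire band, and divide extracted cholesterol by the number of sperm extracted.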